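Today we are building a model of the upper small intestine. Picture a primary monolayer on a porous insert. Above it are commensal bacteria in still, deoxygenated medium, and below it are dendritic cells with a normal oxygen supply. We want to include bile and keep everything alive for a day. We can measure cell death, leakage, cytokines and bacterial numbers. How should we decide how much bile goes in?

Most of you would find a harmless amount of each ingredient and then combine them. That assumes their harms add up. Here, bile that is harmless in air can kill hypoxic cells, and commensals without bile can multiply a few hundredfold and break the barrier. Put the two together, however, and the monolayer can stay healthy. So you must choose the dose in the fully assembled culture.

First, put the dendritic cells, the real inoculum and the final oxygen conditions into your earliest pilot.

Second, test 0, 2, 4 and 8 mM conjugated bile salts, each with and without bacteria, using one part phosphatidylcholine to four parts bile salt. Add sterile wells in air at 0 and 4 mM to see what oxygen changes.

Third, stain for live and dead cells, because a dead sheet can look normal by brightfield. Measure Lucifer Yellow permeability too: basal volume times basal concentration, divided by the product of area, time and apical concentration.

Fourth, assay basal cytokines and quantify each strain by viability qPCR. Check that damaged wells really received their bacteria, since a missed inoculation leaves bile unopposed.

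Fifth, and this matters most, judge the combined wells against hypoxic wells containing neither ingredient, with margins drawn from replicate variation. Wells with just one ingredient help you interpret the outcome, but their failure never disqualifies a dose.

Finally, pick the passing dose nearest the fasted level, about 4 mM. Don't halve it untested, because the bacteria may then overgrow. Accept a decline in bile-sensitive strains unless you need them.

Expect protection to give out by around 12 mM. For high doses, try thickening the mucus by air–liquid interface culture with vasoactive intestinal peptide, then titrate again. The evidence is thin and the mechanism unknown, so repeat this pilot for new donors, new communities, flow or longer exposures.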